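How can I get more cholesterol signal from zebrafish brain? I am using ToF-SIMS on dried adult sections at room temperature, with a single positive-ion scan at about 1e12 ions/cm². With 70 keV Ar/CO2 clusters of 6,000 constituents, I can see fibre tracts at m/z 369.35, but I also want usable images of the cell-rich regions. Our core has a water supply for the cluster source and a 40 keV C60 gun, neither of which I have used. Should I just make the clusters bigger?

Bigger clusters will probably make things worse. Yours carry about 0.3 eV/u, and yields drop below roughly 0.2 eV/u. Softer impacts help only if they still remove and ionise enough material. In fact, for this ion in dried brain, harsh 40 keV C60 tends to beat even well-tuned Ar/CO2.

For grey matter, though, switch to water first, because it boosts ionisation. C60 is less predictable there, working very well for some labs and barely at all for others. Use n = E/(energy per mass × constituent mass), with 70,000 eV, 0.20 eV/u and 18 u, to get around 20,000.

This advice rests on one instrument model, so verify it in your fish. Run each beam on a spare section with the dose held constant. Pick about five cell-rich areas and five tract areas, and compare their mean counts divided by dose times area. You should see cholesterol everywhere with a suitable beam.

If you later move to negative mode for m/z 385.35, use water at 0.35 eV/u, even if C60 wins your positive-mode check.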